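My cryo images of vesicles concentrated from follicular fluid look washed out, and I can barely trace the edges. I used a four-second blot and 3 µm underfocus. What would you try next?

I'd clean up the sample next. Follicular fluid is rich in protein, and concentrating it can leave a background that swamps the membranes. Run it through a size exclusion column, such as Sepharose CL-2B or qEV, in PBS, then reconcentrate the early vesicle fractions in a 100 kDa filter. That also removes any sucrose or iodixanol, both of which kill contrast. Without a column, dilute in PBS and pellet at 100,000 g for 70 to 90 minutes.

Thick ice is the other likely cause, and you can check on your existing grid. Compare counts through the ice with those through an empty hole, and image the most transparent holes. If edges sharpen there, try six and eight second blots on freshly glow-discharged grids. If even thin ice looks dense and grainy, it's protein. A stringy sample suggests hyaluronan, which blots poorly and should respond to a brief hyaluronidase treatment before the column.

Your 3 µm underfocus should be enough, so just confirm it with a CTF fit. Use about 30 to 50 electrons per Å², with the objective aperture in and a 20 eV slit if you have an energy filter.

For the images you already have, binning fourfold after motion correction may make the edges traceable.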